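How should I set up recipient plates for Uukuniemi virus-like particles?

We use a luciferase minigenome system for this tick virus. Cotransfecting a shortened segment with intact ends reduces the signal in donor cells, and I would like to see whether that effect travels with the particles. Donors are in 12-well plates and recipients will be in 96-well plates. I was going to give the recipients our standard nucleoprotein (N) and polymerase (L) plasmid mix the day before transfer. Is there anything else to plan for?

Best answer: Leave one set of recipients untransfected, and base your conclusion on those if they are bright enough. Your shortened segment may work by competing for limited N and L. Filling recipients with both can bring the signals together even when one supernatant carries less minigenome, giving you a convincing false negative.

That warning rests on thin evidence from Tacaribe virus, and competition is the likely explanation rather than a proven one. Your system may need helpers, and a segment acting through immune stimulation may behave differently, so test both conditions.

1. Titrate minigenome, N, and L in the donors. You want strong counts that clearly drop when both helpers are halved.
2. Keep the reporter minigenome close to natural segment length, because very short ones can escape inhibition. Use a bright reporter such as nanoluciferase.
3. Prepare donors with the shortened segment, without it, and without L.
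4. Divide every supernatant between plain recipients and recipients given N and L. Transfer at 72 hours and reading 72 hours later suit Tacaribe particles, but check the timing for yours.
5. Make sure plain recipients of control supernatant read well above the no-L background and lose signal as you dilute it.
6. Calculate signal with the shortened segment divided by signal without it, separately for each recipient type, across independent preparations. If plain cells give less than one and supplemented cells give about one, the helpers are hiding the effect.
7. If plain cells are too dim, titrate helpers and redo the dilution test before believing a negative. Divide 12-well amounts by about twelve to match the dose per area. Even low doses are not known to be free of masking.
8. Measure both RNAs in the released particles. To distinguish poorer delivery from ongoing competition, you will also need a comparison with equal minigenome input.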